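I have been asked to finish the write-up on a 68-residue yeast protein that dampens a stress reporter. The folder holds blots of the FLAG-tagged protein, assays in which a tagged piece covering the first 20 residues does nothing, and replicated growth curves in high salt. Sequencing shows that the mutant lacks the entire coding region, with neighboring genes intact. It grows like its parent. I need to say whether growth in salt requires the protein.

First I check what the mutant can still translate, and the answer is no part of this protein, because the whole coding region is gone. An inactive tagged piece would be misleading if I were using it to declare an early stop null, since the leftover peptide might work until a tag was added. This strain leaves no such peptide, so the fragment assay has no bearing on my conclusion. I will compare the growth curves as usual and report that the protein is dispensable for growth under the salt conditions tested.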